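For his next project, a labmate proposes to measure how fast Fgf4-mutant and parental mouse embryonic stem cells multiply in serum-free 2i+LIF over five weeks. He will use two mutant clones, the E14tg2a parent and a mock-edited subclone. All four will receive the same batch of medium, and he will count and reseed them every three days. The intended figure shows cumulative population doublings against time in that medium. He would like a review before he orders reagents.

He is right to give every line identical serum-free medium. Bench experience says that Fgf4 mutants proliferate much more slowly during extended culture under these conditions. When the job is simply to supply cells, a workable default is therefore to maintain them with 10% fetal bovine serum and withdraw it at least a day before use, treating controls alike. Here, growth in serum-free 2i+LIF is the quantity being measured. Adding serum would replace the condition he wants to study, and any slowing belongs in his figure.

The procedure should run as follows.

1. Freeze reserve vials of all four lines, and start the comparison from cultures with the same medium history.

2. Seed equal numbers of viable cells in replicate fibronectin-coated wells. Use N2B27 with 1 µM PD0325901, 3 µM CHIR99021 and 10 ng/ml LIF, and keep any drug selection the same across lines.

3. Every three days, count each well and calculate F as cells harvested divided by cells seeded.

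4. Reseed a fixed number of cells from each well. A common split ratio would progressively thin out a slower line. If a well yields too few, replate them all and record the actual number.

5. Take log2(F) as the doublings for that passage, add these up, and plot the total against time for each line.

6. Continue for the full five weeks, since there is no firm figure for when slowing begins or how large it becomes.

The second clone and the mock-edited line are worth keeping. The cause of the slowing is unknown, and a mutant differs from its parent in its editing and subcloning history as well as in FGF4. They will help him interpret any gap between the curves.

He should order the reagents and run all four lines without serum as designed.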